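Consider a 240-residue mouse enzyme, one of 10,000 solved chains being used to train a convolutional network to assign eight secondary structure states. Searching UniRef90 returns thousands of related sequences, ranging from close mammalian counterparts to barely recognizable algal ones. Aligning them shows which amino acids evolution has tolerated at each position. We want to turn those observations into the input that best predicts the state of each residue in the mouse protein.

PSI-BLAST builds profile 1 from the query's direct matches, then searches with each profile to build the next. Each round therefore reaches remoter relatives, whose local structure increasingly differs, probably diluting the signal. This suggests stopping early and keeping both initial views:

input = [one-hot, 20 round-1 log-odds, 20 round-2 log-odds].

Expect one or two points over round 3 alone, and more over later rounds. A sigmoid saturates, erasing distinctions among strong scores, so raw values may help slightly. Practical results are mixed, so test this input against single rounds and sigmoid scaling on your own validation chains.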